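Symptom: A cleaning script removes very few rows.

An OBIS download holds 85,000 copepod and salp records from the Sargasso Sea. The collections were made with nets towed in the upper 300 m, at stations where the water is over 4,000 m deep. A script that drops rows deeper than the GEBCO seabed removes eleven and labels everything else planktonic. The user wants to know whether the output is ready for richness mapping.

Records like these arise when a net is towed at a logged depth and each species caught is entered under the station's coordinates. The seabed value is added later from a grid, so the two depths carry separate errors.

Those errors can matter when samples come from on or near the bottom. In mixed, shelf-dominated compilations, the pixel comparison may discard about half of the records with depths and leave few benthic ones, even though a coarse contour check rejects almost nothing. There, the two checks need separate reporting, and pixel failures should be flagged and kept.

Here, the nets stayed more than 3,700 m above the seabed. No ordinary grid or position error could close that gap, so a tiny loss and an entirely planktonic result are what you should expect.

Accept the output, note the eleven removals, and proceed with the maps. Because rejection rates differ among collections, glance at those rows for mistyped depths or coordinates, and confirm that both depth columns are positive downward.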